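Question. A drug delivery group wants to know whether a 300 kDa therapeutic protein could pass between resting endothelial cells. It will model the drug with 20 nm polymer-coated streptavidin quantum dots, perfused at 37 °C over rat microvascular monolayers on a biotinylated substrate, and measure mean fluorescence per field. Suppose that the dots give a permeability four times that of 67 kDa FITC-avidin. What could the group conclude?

Model answer. The intended argument is that where a large object passes, a smaller one will pass at least as easily. It contains an unstated premise, that both have access to the same pathway. A total rate cannot establish this, because it adds together all pathways. Indeed, simple sieving cannot favour the larger object, however wide the pores, so a reversed order suggests another process.

The dots here appear to cross through cell bodies, whereas avidin uses junctions. Their coating is a possible, unproven explanation, and the drug would have no such coating. Averaging over a field hides the distinction. The group could therefore declare the junctions wide open and overestimate its protein's passage by roughly tenfold.

It may conclude only that dots accumulate faster than avidin, as is expected in resting cultures of this kind. Size predicts permeability within a route, and gives no basis for transferring a rate from one route to another. Even complete crossing is unconfirmed until cell removal or a biotin-free control separates capture from retention in cytoplasm.

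To answer its question, the group should use 300 kDa phycoerythrin-NeutrAvidin at about 0.1 µM in 1% albumin, expecting around a third of avidin's permeability, and then confirm with a capturable version of the drug itself.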